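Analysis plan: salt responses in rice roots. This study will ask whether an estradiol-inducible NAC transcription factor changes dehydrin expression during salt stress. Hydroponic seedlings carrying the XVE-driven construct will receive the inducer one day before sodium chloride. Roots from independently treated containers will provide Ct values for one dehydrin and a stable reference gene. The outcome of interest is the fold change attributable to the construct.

Groups. The untransformed parent cultivar and the inducible line will each receive estradiol or matched vehicle, and all four groups will be salted together. Comparing treatments within the inducible line alone would count any action of estradiol as an action of the construct. Estradiol by itself lowers unfolded protein response markers in MEcPP-accumulating Arabidopsis. Whether it affects salt-stressed rice is not established, but the two parental groups cost little.

Estimate. Each container will contribute one value, Ct(reference) − Ct(dehydrin). We will calculate the estradiol mean minus the vehicle mean for the parent, P, and for the inducible line, T. The primary estimate will be T − P, or 2^(T − P) as a fold change, assuming that estradiol's own log2 effect is shared by both genotypes.

Inference. A two-way ANOVA will supply the genotype × estradiol interaction and its 95% confidence interval. If the interval includes zero, we will report no evidence of a construct effect, however large T is. Otherwise, we will report a construct effect and run an empty-vector line to distinguish the NAC factor from XVE activation.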